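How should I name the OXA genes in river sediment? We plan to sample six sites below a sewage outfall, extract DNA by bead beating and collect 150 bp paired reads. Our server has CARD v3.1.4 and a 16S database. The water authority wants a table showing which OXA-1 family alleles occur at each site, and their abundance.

Best answer: You will be asking short pieces of sequence to choose among references that are almost alike. When a piece fits several equally well, a search that returns one winner still prints one name. If some references are merely shortened copies of another, a single gene gets scattered across several names.

Your release has this problem. OXA-33 (768 bp) and OXA-140 (705 bp) are identical over their lengths to OXA-4 (831 bp). A table of top hits could give the authority two genes, each at part of the true abundance, while barely mentioning the one present.

Align your top-hit references against the whole family, comparing length as well as identity, and merge each contained entry with its full-length allele. Abundant OXA-33 and OXA-140 hits make OXA-4 your candidate, so don't substitute the more familiar OXA-1. Assemble each sample, and name the allele only if the complete gene distinguishes it. Then count each read once against that gene and calculate (gene reads / gene length) / (16S reads / 16S length). In the table, give the family, the supported allele and the labels you merged.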